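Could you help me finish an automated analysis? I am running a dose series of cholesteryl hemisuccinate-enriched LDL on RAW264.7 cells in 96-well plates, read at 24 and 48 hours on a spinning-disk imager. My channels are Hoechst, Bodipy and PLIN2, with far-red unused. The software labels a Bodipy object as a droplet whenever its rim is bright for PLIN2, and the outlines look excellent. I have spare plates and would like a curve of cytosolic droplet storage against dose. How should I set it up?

Put LAMP-2 in your far-red channel before fitting anything. With these particles, PLIN2 can outline lipid that appears to be mainly endolysosomal. Your classifier could therefore misassign most of the volume, and your curve could actually describe lysosomal trapping.

1. Load new plates for the same times, adding acetylated LDL wells for true droplets and native LDL wells for baseline. Keep serum in, or native LDL will also load heavily. Measure viability at every dose, because the hemiester is toxic.
2. Stain all three targets in the same wells. Use an objective that resolves rims from cores.
3. Extract intensity profiles from individual slices, since projections merge overlying structures. A Bodipy core between LAMP-2 peaks is an endolysosome regardless of PLIN2. Set the cutoff so that acetylated LDL droplets score negative, and inspect some calls by eye.
4. Redefine a droplet as PLIN2-positive with no LAMP-2 ring. For each cell, calculate class volume divided by total Bodipy volume. Plot droplets, LAMP-2-only objects, double positives and unresolved objects separately against dose. Do not substitute a size gate, although trapped deposits tend to be larger.
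5. Validate selected doses. Electron microscopy should show a bilayer around dense contents for endolysosomes and a monolayer for droplets. By mass spectrometry, unprocessed cholesteryl esters stay rich in linoleate like your input LDL, whereas re-esterified ones favor oleate. A 96-hour particle-free chase should deplete droplets and leave trapped lipid.

Label your existing measurements "ADRP-decorated neutral lipid structures" (ADRP is PLIN2), with the compartment unassigned but probably endolysosomal.

This warning rests on high doses in one cell line with the markers stained separately, and other labs have had mixed results. Let your own triple stain decide, especially at the low end of the series.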